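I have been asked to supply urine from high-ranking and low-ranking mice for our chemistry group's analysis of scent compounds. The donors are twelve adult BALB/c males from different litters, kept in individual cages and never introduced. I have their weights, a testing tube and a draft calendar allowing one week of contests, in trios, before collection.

What would make one of these males dominant over another? They have no shared history, and seconds in a tube probably won't supply one. I could finish the week with winners still flipping and vials labeled by luck.

I'll give them territorial experience first. After matching trios within two grams and two weeks of age, I'll let each pair meet in both home cages, for 30 to 60 minutes under dim red light, watching for injuries. That makes six encounters per trio.

I'll time fleeing, avoiding, curling and upright fending, then divide each male's total by the pair's. I expect the more defensive partner to rank lower, and I won't rely on attacks or weight.

Next come at least seven days of paired tube round robins. Collection waits until the order survives four in a row and winners repeat more than in coin-flip simulations.

The support comes from one lab's C57BL/6J males, with mixed results elsewhere. BALB/c needs its own validation, so I'll measure reversals before promising any samples.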